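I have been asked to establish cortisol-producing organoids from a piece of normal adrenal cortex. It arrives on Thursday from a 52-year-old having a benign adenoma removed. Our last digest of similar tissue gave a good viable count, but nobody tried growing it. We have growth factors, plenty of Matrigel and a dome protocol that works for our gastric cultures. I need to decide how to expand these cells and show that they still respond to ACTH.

The decision that matters most is to leave out the Matrigel. Domes suit stem cells that can each build an organoid. Adult adrenocortical cells have limited capacity to divide and form organoids by gathering together, which gel probably obstructs. Embedded, they tend to grow adherently, and I would expect to lose most at passaging. So I will let them float.

First I will coat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature and wash twice with PBS. I will digest the minced tissue in 1,000 U/mL collagenase I for 30 minutes at 37°C, quench with 10% serum, strain at 70 µm and seed about 30,000 cells per well directly in medium.

That medium is advanced DMEM/F-12 with B27, GlutaMAX, HEPES, antimicrobials, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. The factors, in ng/mL, are WNT3A (200), R-spondin1 (500), EGF (50), FGF2 (50), FGF7 (25) and FGF10 (100). WNT3A and EGF start growth, while the FGFs preserve structure.

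I will change it every three days, keeping the aggregates. Floating organoids should appear within a week, and spreading would make me suspect my coating. At each passage, cells recovered divided by cells seeded will guide the split ratio and timing. Expansion drops after passage three even if the organoids look healthy, so I must start enough wells.

Besides testing whether ACTH raises cortisol, I will look for abundant lipid droplets, mostly NR5A1-positive and CYP11B1-positive cells, few SULT2A1-positive cells and almost no CHGA. This will be a fasciculata-like model without zonation or medulla, untested for aldosterone disorders.

The evidence for suspension is limited, and other matrices might work. If we ever need one, I will try it on a spare aliquot and compare recovery after passaging.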